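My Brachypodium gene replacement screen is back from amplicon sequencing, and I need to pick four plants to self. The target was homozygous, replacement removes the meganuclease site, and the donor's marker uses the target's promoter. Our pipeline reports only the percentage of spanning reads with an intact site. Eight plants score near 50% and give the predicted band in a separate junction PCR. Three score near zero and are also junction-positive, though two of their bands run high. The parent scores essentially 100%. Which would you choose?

Most people would start with the 50% plants, but their junctions may come from donor that recombined through its promoter copy and landed elsewhere, while their lost sites may be indels or nonheritable changes.

Choose all three near-zero plants, plus one at 50%. Having no intact sites probably reveals powerful early cutting, which favours germline replacement. High bands can represent targeting finished by end joining on one side. This is a thinly tested way to improve your odds, so look for replacement homozygotes among roughly twelve offspring from each.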